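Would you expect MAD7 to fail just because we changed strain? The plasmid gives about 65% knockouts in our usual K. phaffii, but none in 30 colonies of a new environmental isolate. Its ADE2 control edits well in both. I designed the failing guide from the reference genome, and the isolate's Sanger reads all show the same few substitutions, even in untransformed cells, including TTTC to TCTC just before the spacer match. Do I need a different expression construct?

No, you don't need a different construct. The isolate has almost certainly lost the PAM for this guide. MAD7 prefers a T-rich PAM immediately upstream of the spacer match, and the change you found replaces one of the important Ts, which should sharply reduce cutting. Because it is present in untransformed cells, it is a natural strain variant. Good ADE2 editing shows that delivery, expression and repair all work in this isolate.

I'd redesign the guide from the isolate's own sequence:

- Use your Sanger reads, extending them if necessary, to find two or three sites early in the coding region with an intact PAM like the reference one. Prefer sites identical in both strains, so that one plasmid serves both.
- Keep the spacer length and backbone that already work, aim for moderate GC content, and avoid long T runs if the guide is transcribed by Pol III.
- Sequence the new clones, then transform both strains, with the ADE2 guide alongside.
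- Sequence the target in about 12 colonies per guide, comparing against the isolate's own wild type. Restreak the frameshift mutants and confirm them after curing the plasmid.

Check whether any of the other substitutions fall within the old spacer match, since mismatches near the PAM would weaken it further. Correcting those alone wouldn't rescue the guide, because the PAM is in the genome. Check your genotyping primers and any donor homology arms for variants too.

If there is no good PAM early in the gene, target a conserved domain further along, or use two guides to delete most of the coding region. If several matched guides work in your usual strain but fail in the isolate, look for a second gene copy or consider that the gene matters more for growth there. Recovering only in-frame edits would point to the latter.

If you plan several knockouts in this isolate, inexpensive short-read genome sequencing will save you from repeating this at other loci.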